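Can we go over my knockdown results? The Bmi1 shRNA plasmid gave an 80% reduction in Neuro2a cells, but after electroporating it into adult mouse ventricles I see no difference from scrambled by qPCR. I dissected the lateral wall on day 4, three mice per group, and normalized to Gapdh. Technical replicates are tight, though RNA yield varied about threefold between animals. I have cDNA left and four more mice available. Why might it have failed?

Most likely the knockdown is hidden by untransfected tissue. Adult electroporation reaches a small minority of lateral wall cells, mostly in the ependymal layer, and an 80% reduction in 5% of cells lowers the total by only 4%, which qPCR won't resolve.

The next possibility is poor delivery, from a missed ventricle or misplaced electrodes. Variable dissection may add noise too, as your threefold yield range suggests differing amounts of striatum, which Gapdh won't correct. Less likely, the hairpin works poorly or more slowly in vivo.

If the plasmid carries a reporter such as GFP, test for it in your leftover cDNA. Little or no signal points to delivery, though a positive could be plasmid carryover unless you have a no-RT control.

Don't spend the four mice on more bulk qPCR. Electroporate one, adding a GFP plasmid if needed, with Fast Green to check the injection and the positive paddle on the injected side. If sections show good labeling at day 4 or 5, do the rest, giving two per group as a pilot. Stain for Bmi1 and compare nuclear intensity in GFP-positive cells against negative neighbors of the same type.

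If the antibody is poor, sort GFP-positive cells for low-input qPCR instead. If labeling is sparse, move to lentivirus, and if well-labeled cells retain Bmi1, try day 7 or a second hairpin.

If your eventual readout is neurosphere self-renewal, even good electroporation probably misses the sphere-forming cells. Check that GFP-positive cells make full-sized spheres before committing the mice, or knock down Bmi1 directly in sphere cultures. In vivo, use tamoxifen-induced GFAP-CreERT2 with floxed Bmi1.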